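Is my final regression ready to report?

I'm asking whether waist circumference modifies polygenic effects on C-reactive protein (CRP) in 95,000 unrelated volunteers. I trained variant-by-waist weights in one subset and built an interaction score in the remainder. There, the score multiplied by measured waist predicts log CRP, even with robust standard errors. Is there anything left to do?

Yes, check the direction. If CRP modifies a genetic value g for waist, your product contains roughly g²×CRP and predicts CRP by construction. Robust errors cannot remove that bias.

Train an additive waist score, S_waist, in your discovery subset and confirm that it predicts waist. Using your additive and interaction scores for CRP, fit this in the remainder:

CRP ~ S_add + measured waist + S_int + **S_int×S_waist** + covariates.

Test the product, then swap the traits, rebuild every score and correct for both tests. Power drops, so a vanished signal remains unresolved.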